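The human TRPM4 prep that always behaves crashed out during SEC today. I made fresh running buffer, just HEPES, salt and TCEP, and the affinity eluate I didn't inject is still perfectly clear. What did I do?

If that's the whole recipe, you left out the detergent. The column separated TRPM4 from the free micelles, its bound detergent washed away, and the exposed transmembrane surfaces stuck together. Your uninjected eluate is clear because it still has detergent, so it's probably fine.

Here's how I'd rescue the prep:

1. Keep the remaining eluate on ice and aim to run it today or tomorrow. Hold off concentrating it until the column is ready.
2. Remake the buffer with the detergent from your last good run, including any CHS or lipid. Typical levels are 0.01 to 0.02% GDN, 0.05 to 0.1% digitonin, or 0.005% LMNG with 0.0005% CHS. Check the old recipe for other omissions, and set the pH after adding TCEP, since the hydrochloride is quite acidic.
3. Clean the column, which probably holds precipitated protein. For Superose or Superdex, run water, one column volume of 0.5 M NaOH at low flow, then water and buffer until the pH returns to normal. Rinse the loop too, and change the inlet filter if the pressure stays high.
4. Equilibrate with two column volumes of the corrected buffer.
5. Spin the eluate at 100,000 g for 15 to 20 minutes, since a clear sample can still contain aggregates.
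6. Inject a small test aliquot, using fluorescence detection if material is tight. If you get a symmetrical tetramer peak at the usual volume, run the rest.

If the test comes out mostly in the void, recheck the pH and salt concentration. If both are right, the eluate has probably aggregated while waiting, and I'd collect whatever tetramer remains and start fresh cells. Don't spend time on the crashed fractions, because adding detergent back rarely recovers properly folded channel.

For next time, add detergent after filtering and degassing, then mark the bottle. Shaking a little buffer in a tube is a handy last check, as it should leave a lasting foam.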